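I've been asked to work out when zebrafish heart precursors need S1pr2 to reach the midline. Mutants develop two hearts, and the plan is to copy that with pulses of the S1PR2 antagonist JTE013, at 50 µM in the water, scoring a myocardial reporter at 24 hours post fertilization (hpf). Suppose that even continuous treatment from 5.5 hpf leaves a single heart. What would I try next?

Before moving the window, I should ask why I believe this reagent blocks this protein. My only grounds come from a different species. Drugs don't always carry their activity across that gap, perhaps because the pocket has changed, or because too little gets into the tissue.

So I'd be timing a fish receptor with a mammalian antagonist. If it never engages, every pulse will be negative, and I might decide that the requirement falls before 5.5 hpf when I haven't tested it at all.

That is a real prospect, since 50 µM JTE013 over this period doesn't rescue zebrafish S1pr2 overexpression, though other conditions might work. Nor can I choose a replacement by name. TY52156, nominally for S1PR3, acts on fish S1pr1 at 100 µM. VPC23019 supposedly spares S1PR2, yet at 50 µM appears to block fish S1pr2 and three others.

My next experiment would be a rescue panel. I'd inject 20 pg of s1pr2 mRNA at the one-cell stage, with s1pr1, s1pr3a and s1pr5a in separate groups, and compare candidates with vehicle from 5.5 to 24 hpf. I want something that corrects s1pr2 alone. If only VPC23019 works, I'll describe its pulses as broad blockade, and rely on the mutant for receptor identity.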